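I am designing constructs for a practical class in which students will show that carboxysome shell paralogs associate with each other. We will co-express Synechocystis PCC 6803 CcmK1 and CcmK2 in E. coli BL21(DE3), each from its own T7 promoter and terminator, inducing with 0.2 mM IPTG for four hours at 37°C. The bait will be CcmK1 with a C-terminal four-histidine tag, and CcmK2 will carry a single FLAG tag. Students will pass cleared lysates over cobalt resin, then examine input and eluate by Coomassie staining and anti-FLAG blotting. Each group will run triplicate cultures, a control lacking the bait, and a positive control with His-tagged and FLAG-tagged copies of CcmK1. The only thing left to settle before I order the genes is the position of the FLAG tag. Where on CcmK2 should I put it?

CcmK2 begins almost immediately with its folded shell domain, whereas its C terminus ends in a more flexible, exposed tail. That makes the C terminus the easier place to add a charged peptide without disturbing the hexamer. A tag there might weaken stacking between hexamers, but your pull-down should mainly detect the two paralogs sharing a hexamer, which they are similar enough to do.

That similarity also matters at the DNA level. BL21(DE3) is recombination proficient, and two closely related genes on one plasmid can occasionally collapse into a single hybrid. With FLAG at the start of CcmK2 and histidines at the end of CcmK1, one gene order could yield a protein carrying both tags, which would bind cobalt and light up the blot without any association. This should be rare, but with both tags at the C terminus a simple crossover leaves only one of them. Your positive control, with two copies of CcmK1, is the construct most exposed to such rearrangement.

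After expression, shell proteins can form larger assemblies that leave with the pellet when the lysate is cleared. Your input blot will show whether enough soluble CcmK2 remains, and the control without bait will reveal any that sticks to the resin or lodges in it. The short histidine tag does not worry me much, since a hexamer can present several copies, and the positive control tests capture of mixed complexes. The two tagged proteins will be close in size and may overlap on Coomassie, but the FLAG blot identifies the prey regardless.

I would put FLAG at the C terminus of CcmK2, after a short linker such as Gly-Ser-Gly, and use the same arrangement for the FLAG-tagged CcmK1 control. I am fairly confident this will give the class a clear result. Since you are ordering the genes anyway, have the paired coding sequences made with different synonymous codons so that they share no long identical stretches.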